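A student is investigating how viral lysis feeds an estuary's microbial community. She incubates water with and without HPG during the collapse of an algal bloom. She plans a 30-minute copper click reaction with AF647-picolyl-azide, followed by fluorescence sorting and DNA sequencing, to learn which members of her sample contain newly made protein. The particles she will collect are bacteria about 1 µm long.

**1. When would a half-hour reaction put a sort like this at risk?**

It becomes risky when the targets are free virions. They contain so little protein that their fluorescence lies near the cytometer's detection limit. For them, the starting point is six hours under argon with 0.1 µM dye and ample copper, THPTA, ascorbate and aminoguanidine, which can improve both brightness and background.

**2. Does that concern apply to her samples?**

It does not. Although her question involves viruses, she is collecting bacteria. An active cell offers far more HPG sites than a virion and usually labels adequately in 30 minutes. A six-hour reaction would cost most of a day to address a limitation her targets do not share.

**3. How should she proceed?**

She should follow her ordinary cell protocol, clicking the labeled sample and the no-HPG control for 30 minutes in fresh cocktail. After washing and adding a DNA counterstain, she should set the AF647 threshold with the control, which also exposes overlapping chlorophyll fluorescence. She can then sort and sequence the positive cells.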